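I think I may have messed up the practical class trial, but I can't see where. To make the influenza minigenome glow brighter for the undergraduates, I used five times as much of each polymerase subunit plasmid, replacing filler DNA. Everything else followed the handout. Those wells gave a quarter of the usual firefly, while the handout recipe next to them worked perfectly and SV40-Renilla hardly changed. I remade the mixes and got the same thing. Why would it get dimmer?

I doubt you made a mistake. Raising polymerase without raising NP can lower the signal. Remade mixes giving the same result argue against a pipetting slip, and steady Renilla makes poor transfection or general toxicity unlikely.

- The likeliest cause is too little NP relative to polymerase, though the mechanism isn't settled. The reporter RNA must be coated with NP to be copied efficiently, so NP that was ample before may now fall short, especially for a long template like firefly.
- The extra plasmids may also compete for expression machinery, lowering NP or reporter RNA production. Renilla uses a different promoter and can miss this.
- Less likely, one polymerase prep carries an inhibitory contaminant that only matters at the higher dose.

For more light, try raising NP and all three polymerase plasmids in proportion, as far as your filler allows. Compare raw firefly from the handout recipe, extra NP, extra polymerase and both, keeping total DNA constant. Extra NP may do nothing alone yet help alongside polymerase. Unless the combination is clearly brighter, keep the handout recipe for the class.

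If you want an explanation, compare the handout and fivefold mixes on an NP western blot. Less NP suggests competition, while unchanged NP fits an imbalance.

For a more impressive readout, lyse in the smallest volume that covers the well, use white opaque plates and fresh substrate at room temperature, and integrate for longer. Include a well lacking one polymerase subunit, because the contrast with background makes the point better than raw brightness. Your dim wells would also make a good discussion question about why more DNA needn't give more signal.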